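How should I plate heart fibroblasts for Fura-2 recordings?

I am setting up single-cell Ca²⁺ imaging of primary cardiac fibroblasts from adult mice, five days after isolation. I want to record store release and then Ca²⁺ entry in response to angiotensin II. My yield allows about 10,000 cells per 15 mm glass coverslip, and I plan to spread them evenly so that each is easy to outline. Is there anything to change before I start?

Best answer: Keep that cell number, but confine it to a small spot. Spread out, you would have about 60 cells/mm². Such sparse fibroblasts become myofibroblast-like within about five days, with weaker release and sometimes no measurable entry. Aim above about 300 cells/mm². Density is attached cells divided by πd²/4, where d is the wetted diameter, so a 5 mm spot gives about 500.

Pre-plate the non-myocytes in a flask with 10% serum, changing the medium after two hours. At 24 hours, trypsinize, wash and resuspend at 1,000 cells/µL. Put 10 µL on a dry coverslip, keeping the drop within 6 mm across. Allow 1–2 hours in a humidified incubator without drying, then gently add 1–2 mL of medium. Replace serum with 0.01% bovine serum albumin at least 24 hours before imaging, and measure small regions inside cells away from the rim.

The density target rests on limited evidence, so count nuclei, stain a spare coverslip for α-smooth muscle actin, and confirm that controls show both responses.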